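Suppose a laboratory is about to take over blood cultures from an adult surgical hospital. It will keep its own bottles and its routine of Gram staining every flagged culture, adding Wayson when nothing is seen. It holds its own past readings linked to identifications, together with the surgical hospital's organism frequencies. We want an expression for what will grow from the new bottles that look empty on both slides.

Weight each group's prevalence, p, by its own chance of escaping both stains. Of its N past isolates, suppose W appeared only on Wayson and M on neither slide. An isolate first escapes Gram with probability (W+M)/N, then escapes Wayson with probability M/(W+M). Multiplying gives d = M/N, so the group's expected share is pd/Σ(pd), summing over groups.

These shares equal prevalence only when every group has the same d. Yeasts escape so much more often that they, principally Candida albicans, can reach about half. Your own counts must confirm that rough expectation.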